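A cell has limited capacity to manage any one protein, and copies made beyond that capacity may escape normal handling.

Degradation assays illustrate this. Cultured cells are given a target protein and a second protein that sends it for destruction. A target made from a very strong promoter can bind its partner and still survive, probably because the disposal machinery is full. Made more sparingly, it is destroyed. The dose changes the behaviour being measured.

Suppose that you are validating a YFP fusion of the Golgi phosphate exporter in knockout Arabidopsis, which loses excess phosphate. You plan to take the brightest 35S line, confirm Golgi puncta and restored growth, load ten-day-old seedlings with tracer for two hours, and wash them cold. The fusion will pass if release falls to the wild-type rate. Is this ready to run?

Here too, a heavily produced protein is trusted to receive normal handling, although some may escape it. The fusion corresponds to the target, and confinement to the Golgi corresponds to disposal. One difference matters: only a small fraction need escape, so your microscope check may look fine. That fraction reaches the plasma membrane and probably exports phosphate directly, which could make you fail a good fusion.

Strong overexpression can give knockout-like efflux despite restored growth, so revise the plan before starting.

1. Obtain at least two native-promoter lines, and measure their transcript levels relative to wild type.
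2. Assay them beside wild type and the knockout, dividing medium counts by medium plus tissue counts.
3. Treat the 35S line as a separate gain-of-function experiment, using an outline stain to look for weak surface signal.
4. Pass the fusion if efflux is normal at native expression.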